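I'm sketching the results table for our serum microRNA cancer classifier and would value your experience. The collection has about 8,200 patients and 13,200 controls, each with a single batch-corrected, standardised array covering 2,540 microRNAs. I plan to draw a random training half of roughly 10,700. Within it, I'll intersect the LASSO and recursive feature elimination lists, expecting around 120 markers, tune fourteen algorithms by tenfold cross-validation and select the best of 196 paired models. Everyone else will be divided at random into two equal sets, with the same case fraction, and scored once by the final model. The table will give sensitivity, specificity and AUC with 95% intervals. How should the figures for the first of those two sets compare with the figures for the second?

Picking the best of 196 models catches my eye, especially with markers chosen before cross-validation, because the winning score will be optimistic. Could that separate your two sets, though? One would have to influence the selection, and neither does. Both might fall below the cross-validation figure, but by the same expected amount. Any optimism from batch-correcting the whole collection is likewise shared, since the division is random.

So the two should give essentially the same figures, with neither favoured. Each holds about 5,350 people, roughly 2,050 patients and 3,300 controls. If sensitivity and specificity are near 95%, I'd estimate intervals of about ±0.9 and ±0.7 percentage points respectively. The gap between sets should then usually be under roughly 1.3 points for sensitivity and 1 point for specificity. With performance that good, the AUCs will probably agree to within 0.01.

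Expect two nearly identical rows with largely overlapping intervals. They are two samples of one population, so you can also pool them for an internal test estimate with intervals about 30% narrower.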